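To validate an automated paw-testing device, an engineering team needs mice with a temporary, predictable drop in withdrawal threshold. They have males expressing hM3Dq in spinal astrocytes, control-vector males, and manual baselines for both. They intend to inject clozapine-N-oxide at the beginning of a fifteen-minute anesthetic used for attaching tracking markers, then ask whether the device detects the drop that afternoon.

A detectable drop requires sensitization, which appears to require two simultaneous things: astrocyte Gq activation and input from touch and movement. Activation without that input weakens nociceptive synapses instead. Anesthesia removes much of the input at onset, so an accurate device could later report no change in fully awake mice. It follows that markers should go on beforehand. After complete recovery, inject habituated mice awake and allow immediate free movement. Because this reasoning comes from rats, first confirm manually that mean threshold change in hM3Dq mice minus that in controls is negative.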